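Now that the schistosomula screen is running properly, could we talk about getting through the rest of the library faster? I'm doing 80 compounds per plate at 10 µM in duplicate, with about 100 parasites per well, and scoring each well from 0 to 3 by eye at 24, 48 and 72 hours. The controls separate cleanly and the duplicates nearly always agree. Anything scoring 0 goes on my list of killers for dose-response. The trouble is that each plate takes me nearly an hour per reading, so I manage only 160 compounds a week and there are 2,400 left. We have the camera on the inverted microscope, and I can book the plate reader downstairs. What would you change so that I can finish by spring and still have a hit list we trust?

I'd read only at 72 hours and screen in single wells, retesting the hits. That cuts scoring about sixfold per compound, so 480 a week is realistic if parasite supply allows, finishing in five weeks plus retests.

1. Check your existing data first to confirm that this would have caught your hits.
2. Keep DMSO and kill controls on every plate.
3. Retest anything scoring 0 or 1 in duplicate on fresh parasites, adding the earlier readings there.
4. Record short videos of hits for a blind second opinion.
5. Before calling hits killers, stain the retests with fluorescein diacetate (live, green) and propidium iodide (dead, red), since motionless schistosomula may only be paralysed. Validate with DMSO and heat-killed controls, and list still, green ones as immobilised but viable.

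If scoring still limits you, try CellTiter-Glo at 72 hours, provided the reader does luminescence. It needs even parasite numbers, and ATP can fall without death, so still stain the hits. Validate it on two plates scored by eye, aiming for a Z′ above 0.5.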